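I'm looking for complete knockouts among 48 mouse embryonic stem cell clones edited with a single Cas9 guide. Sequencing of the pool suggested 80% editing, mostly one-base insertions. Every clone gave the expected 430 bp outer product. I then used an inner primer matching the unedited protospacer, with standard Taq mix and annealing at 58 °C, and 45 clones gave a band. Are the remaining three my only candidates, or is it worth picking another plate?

The telling detail is that most edits are one-base insertions. Taq can prime across these at 1.5 mM MgCl₂, so your 45 positives probably include biallelic mutants.

Sequence a few clones to obtain a control carrying only one-base indels. If your primer stops just before the PAM, shift it onto the first PAM base, which can improve rejection of insertions.

Now compare that control with parental template in two ways. Try hotter annealing in your present mix, including Tm +4 °C, for no more than 30 cycles. In parallel, supplement magnesium-free buffer with 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 or 1.5 mM MgCl₂. Keep template constant and dNTPs at 200 µM, since they bind magnesium. Reports conflict on whether temperature alone suffices, so let your controls decide.

The useful magnesium range is tight, often within 0.8–1.0 mM, but it can keep mutants blank for 40–45 cycles while revealing roughly 1% wild type. Once parental template amplifies in triplicate and the mutant never does, retest all 48 clones and sequence the negatives for frameshifts.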